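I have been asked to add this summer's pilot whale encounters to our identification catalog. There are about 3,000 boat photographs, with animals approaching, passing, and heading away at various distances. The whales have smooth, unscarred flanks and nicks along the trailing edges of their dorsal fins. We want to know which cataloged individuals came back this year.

Do the strongly angled shots deserve a place? They would if identity rested on sunken marks such as healed cookiecutter bites, whose relief can show better obliquely. These flanks are smooth, though, and all the identifying detail lies in the fin outline, which foreshortens when the animal turns. Ordinary screening is right here. I will select close, sharp, well-contrasted broadside frames with the whole fin visible, take the best for each whale in each encounter, and compare the nicks with the catalog. A colleague will confirm each match.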